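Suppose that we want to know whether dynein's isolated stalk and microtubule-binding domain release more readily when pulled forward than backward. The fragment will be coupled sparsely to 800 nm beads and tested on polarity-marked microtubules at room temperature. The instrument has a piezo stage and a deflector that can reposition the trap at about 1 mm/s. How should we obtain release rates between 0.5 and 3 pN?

The question specifies the force but leaves open how it is reached. The deflector could deliver it almost instantly, and the stage gradually.

These routes are equivalent only if the object tested keeps no memory of its loading. A structure strained faster than it can rearrange may fail by a different path, even at the same final load.

Here the structure is the bond to the microtubule, which a trap jump can load at up to 25,000 pN/s. The direction of the error cannot be deduced, but is known for this fragment: jumps hasten forward release and leave backward release unchanged, possibly because of that spike. We would credit the protein with an asymmetry that disappears under gentle loading.

Lifetimes at matched forces can therefore depend on loading history, and the measurement should use slow ramps. Hold the trap still and sweep the stage along the microtubule at a nominal loading rate of 5–6 pN/s. For this weak binder, use 0.025 pN/nm and 225 nm/s. Keep only attachments that start at zero force. Since compliance lowers the true loading rate r(F), fit it over the last 200 ms before each rupture. For each direction, calculate k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces and S is the fraction surviving to F. Finally, confirm that the ramps can detect asymmetry using the complete, nucleotide-free motor domain, which should break near 1.6 pN forward and 2.7 pN backward.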